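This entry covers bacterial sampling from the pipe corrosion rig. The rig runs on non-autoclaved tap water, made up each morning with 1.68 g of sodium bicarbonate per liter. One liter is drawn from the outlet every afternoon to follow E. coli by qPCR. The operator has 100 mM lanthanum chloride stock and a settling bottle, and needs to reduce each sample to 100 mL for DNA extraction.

1. Add 2 mL of lanthanum stock directly to the liter, giving the usual 0.2 mM. Lanthanum can fail in plain, non-autoclaved tap water unless bicarbonate goes in first, but the rig water already contains the recommended 20 mM and needs no more.
2. Leave the pH alone, because fine adjustment does not improve capture.
3. Mix for 20 minutes and let stand for 60, so that flocs gather cells and sink.
4. Remove the upper 900 mL gently to avoid losing flocs, then homogenize the remainder so that the extracted portion is representative.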